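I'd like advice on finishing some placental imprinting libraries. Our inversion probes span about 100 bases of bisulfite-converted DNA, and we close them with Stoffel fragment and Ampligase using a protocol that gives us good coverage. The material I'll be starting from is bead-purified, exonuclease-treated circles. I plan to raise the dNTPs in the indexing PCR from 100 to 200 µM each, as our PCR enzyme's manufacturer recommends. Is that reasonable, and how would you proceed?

Yes, go ahead with 200 µM each. The step where extra dNTP can be costly is the capture itself, while Stoffel fragment and Ampligase are filling and closing probes on converted DNA. At that stage, some labs, though not all, see proportionally fewer insert-bearing reads at 500 nM than at 5–50 nM. Your increase comes after closure and purification, when the contents of each circle are already fixed. It is an ordinary PCR adjustment and calls for no dNTP titration.

1. Prepare one master mix with the manufacturer's buffer, magnesium and enzyme amounts. For a 50 µL reaction, 1 µL of a stock containing 10 mM of each dNTP gives the level you want.
2. Add your normal volume of circles and a distinct index pair for each placenta, with your customary no-template control.
3. Run the cycling program you normally use with this enzyme, avoiding unnecessary cycles.
4. Purify the products and inspect their sizes as you always do.
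5. Quantify, pool and sequence the libraries, and keep your established capture recipe for the next batch.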